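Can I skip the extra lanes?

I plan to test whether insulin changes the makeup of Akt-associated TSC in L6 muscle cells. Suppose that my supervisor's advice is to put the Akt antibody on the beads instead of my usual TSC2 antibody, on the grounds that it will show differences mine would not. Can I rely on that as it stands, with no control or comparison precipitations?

Use Akt as the bait, but keep the checks. Its superiority is established for CBAP knockout in Jurkat cells, where Akt pulldowns gain TSC1 and subunit pulldowns show nothing. It is not established for insulin.

Insulin does lower Akt-bound TSC1 in HeLa and NIH3T3 cells, while Akt-bound TSC2 stays level. In HeLa cells, expect roughly half to go. That makes the kinase a good starting point in L6 cells, though it guarantees neither the same response nor a flat TSC2 pulldown.

Starve the cells for 24 hours, give 1 μM insulin for 15 minutes, and keep a starved, untreated set. Lyse in 1% Triton X-100 with 1% deoxycholate. Precipitate with an antibody against total Akt, then blot for Akt, TSC2 and TSC1. Altered TSC1/TSC2 with constant TSC2/Akt indicates a change in composition, whereas both subunits falling together indicates reduced binding.

Always run IgG to confirm specific recovery, and add your TSC2 pulldown if lysate permits. Once the Akt eluate clears background, draw your conclusion from its ratios, even if the TSC2 pulldown shows no response.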